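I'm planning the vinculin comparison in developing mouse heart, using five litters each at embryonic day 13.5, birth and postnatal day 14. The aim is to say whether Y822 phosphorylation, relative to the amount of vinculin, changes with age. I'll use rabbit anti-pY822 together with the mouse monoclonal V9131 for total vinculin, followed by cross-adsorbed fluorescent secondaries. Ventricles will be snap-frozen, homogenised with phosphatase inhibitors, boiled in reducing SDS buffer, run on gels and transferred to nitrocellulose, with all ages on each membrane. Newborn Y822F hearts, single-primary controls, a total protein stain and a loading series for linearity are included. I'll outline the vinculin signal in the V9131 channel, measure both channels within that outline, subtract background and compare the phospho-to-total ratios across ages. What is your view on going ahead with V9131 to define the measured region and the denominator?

In heart, V9131 should recognise metavinculin as well as vinculin. This muscle splice form carries an extra 68 amino acids in the tail and runs just above the main band. The insert lies beyond Y822, so both forms contain your site, but they need not be phosphorylated equally. I would also expect the metavinculin share to rise as the heart matures. An outline around all the V9131 signal could therefore give you a ratio that changes with age because the isoform mixture changes, even if phosphorylation of each form stays constant.

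Your controls would not flag that as an error. The Y822F hearts should lose the specific phospho signal from both forms, and a merged band can be perfectly linear with loading. Newborn tissue may also contain too little metavinculin to show how much it matters at day 14.

The other concerns are well covered. Your anti-mouse secondary can bind endogenous immunoglobulin in the ventricles, which is likely to vary with age, but after reduction its chains run near 50 and 25 kDa, far below vinculin. The two primaries could hinder each other on the same protein, but comparing single-primary and combined signals will reveal that, along with any leakage between channels. An unrelated phosphoprotein under the vinculin band should show up in the Y822F lanes, at least at birth. Having every age on each membrane keeps differences between blots from posing as development.

I would go ahead with V9131, using the lower vinculin band alone for both the outline and the denominator. Before running the full set, use a day 14 sample from your loading series to confirm that the gel separates the two forms, which a long run on roughly 6 to 7.5 percent acrylamide should achieve. I can't tell how large the metavinculin contribution will be at these ages, but with that band outside the outline, I am fairly confident that your ratio will answer the question you are asking.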